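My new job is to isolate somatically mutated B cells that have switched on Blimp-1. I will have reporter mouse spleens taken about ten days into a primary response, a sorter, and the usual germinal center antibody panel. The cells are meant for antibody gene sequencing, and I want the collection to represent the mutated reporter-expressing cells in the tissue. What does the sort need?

It needs room for bright cells outside the usual GL7 gate, because those carry mutations much as germinal center cells do. Just removing GL7 from the gating would also give me GL7-negative dim cells, which are mostly germline.

So I will take IgD-low, CD95-positive B cells and view both signals together. That is practical, although a gain in yield or purity has not been shown. I will keep GL7-positive reporter expressers, add bright cells with little or no GL7, and reject GL7-negative dim cells and the largely unmutated conventional plasma cells.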